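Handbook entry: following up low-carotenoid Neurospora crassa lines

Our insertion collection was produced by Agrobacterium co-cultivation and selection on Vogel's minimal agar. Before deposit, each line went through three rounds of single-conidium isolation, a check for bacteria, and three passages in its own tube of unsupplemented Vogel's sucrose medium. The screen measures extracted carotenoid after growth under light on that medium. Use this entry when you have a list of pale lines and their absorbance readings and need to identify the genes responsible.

Take these lines through ordinary confirmation and mapping. In some collections, pale hits first need testing for auxotrophy. That need arises when their only growth on minimal medium was on the original selection plate, where bacteria and untransformed hyphae might have fed them, and a later screen picks them out because they grow poorly. Every line here has repeatedly grown alone on the unsupplemented screening medium, so nutrient rescue tests are not part of this procedure.

1. Regrow each hit from its stock in three independent cultures alongside the parent. Match inoculum, age and illumination, because light and developmental stage strongly affect carotenoid content.
2. Extract a known dry mass, protect the extracts from light, and report absorbance per gram. This puts samples on a common scale and limits pigment loss during handling.
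3. Retain lines that are consistently paler than the parent. Any large screen yields some low readings by chance, and mapping them wastes effort.
4. Determine insertion number by Southern blot or genome sequencing. Begin with single-insertion lines, because their phenotypes are easiest to assign.
5. Recover both insertion junctions and align them to the reference genome. Examining both sides reveals deletions or rearrangements that could affect additional genes.
6. Compare the positions with known carotenoid and light-response genes. This separates rediscovered loci from new candidates, and independent hits in one gene strengthen its case.
7. Cross each priority line to wild type and score color and drug resistance in the progeny. Transformation can cause unlinked mutations, so paleness should segregate with the marker.
8. Complement the mutant or examine an independent deletion, since linkage alone does not prove which gene is responsible.

Enter the pigment value, insertion site and confirmation result in the strain record, so that the next user can see how firmly the gene has been assigned.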